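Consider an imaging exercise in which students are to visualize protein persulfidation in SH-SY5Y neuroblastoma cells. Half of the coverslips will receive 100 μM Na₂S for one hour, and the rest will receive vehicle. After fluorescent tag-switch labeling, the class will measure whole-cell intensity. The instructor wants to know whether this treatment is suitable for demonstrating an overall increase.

Use the treatment as planned, and expect brighter cells. An hour with 100 μM Na₂S clearly raises total persulfidation in SH-SY5Y cells. Label both groups together, image them with identical settings, and compare background-corrected intensity between treated and vehicle coverslips.

There are circumstances in which a sulfide salt disappoints. When HEK293 cells receive 200 μM for 30 minutes and individual sites are measured by proteomics, almost none increase measurably, although polysulfide raises nearly all that are quantified. Results with the salts thus differ between laboratories, and the cause has not been identified. This exercise, however, uses a cell line, dose, duration and overall readout for which the rise is known. The vehicle coverslips already in the design let the instructor confirm it locally.

Students should describe their result as a gain in total persulfidation after Na₂S treatment. The images do not resolve individual sites, nor do they prove that H₂S itself is responsible, since the salt carries trace polysulfide. The demonstration requires neither claim, so it should go ahead unchanged.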